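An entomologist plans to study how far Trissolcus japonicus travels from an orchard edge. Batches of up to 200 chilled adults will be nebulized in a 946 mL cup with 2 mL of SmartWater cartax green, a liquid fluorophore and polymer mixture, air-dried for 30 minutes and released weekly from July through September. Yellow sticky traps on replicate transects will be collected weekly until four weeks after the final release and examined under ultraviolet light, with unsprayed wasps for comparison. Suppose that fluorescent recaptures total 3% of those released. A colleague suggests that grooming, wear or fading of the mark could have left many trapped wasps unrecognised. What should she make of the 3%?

Let's follow one wasp. She is motionless from the cold when the mist arrives, so droplets settle on her back, wings and the grooves of her cuticle. As she warms, the polymer dries and fixes the fluorophore in place. She then grooms, but her legs remove dried deposits much less readily than loose dust, especially from crevices. As an adult, she will never moult them off.

Next she spends days among leaves, meeting dew and sunlight, and at most a week on a card. Could she go dark? The mark may dim, but it is a forensic tracer made to resist weathering, and we need only one distinct speck under magnification. Most captures should also come early, before death and dispersal thin the cohort, when marks are freshest.

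How much loss would matter? To turn a true 6% into 3%, we would have to miss half the trapped wasps entirely. Missing even one in ten would only make the true figure about 3.3%.

She should therefore take 3% as a credible recapture rate, with mark loss unlikely to contribute much. Tiny wasps in a large landscape seldom meet a sticky card. She can analyse catches by distance, remembering that 3% measures interception and does not estimate survival.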